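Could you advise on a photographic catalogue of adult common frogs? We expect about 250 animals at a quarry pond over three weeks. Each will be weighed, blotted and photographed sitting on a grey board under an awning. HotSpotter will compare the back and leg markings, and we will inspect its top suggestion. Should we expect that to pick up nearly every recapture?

You want to compare pigment, but you are photographing it on an uneven, jointed surface that will be arranged differently each time.

A matching program works from patches of light and dark, whatever produces them. Bumps cast small shadows even under diffuse light, and these can both conceal real marks and supply false ones. Meanwhile, a bent joint takes part of the pattern out of view. Two pictures of one subject become less alike, and pictures of different subjects acquire features in common.

On your board, the shadows will come from muscles and skin texture, and the folded hind legs will hide their own bars. I would therefore expect some true matches to slip below first place. You would enter those frogs as newcomers and overcount the population. I can't give you a rate, because the evidence comes from agile frogs indoors, and sitting poses haven't been tested directly.

Photograph them underwater in a standard pose. Water largely removes the gloss and relief shadows, while restraint displays the same leg markings every time. Rinse each frog separately, then have an assistant hold it by the ankles, back upwards, and briefly submerge it in a plain tub with just enough clean, amphibian-safe water to cover it. The hind legs should be drawn gently back, neither twisted nor fully straight. Shoot square to the back through still water, shaded and without flash. Before relying on the top suggestion in your species, run verified recaptures photographed this way against a full-sized catalogue and count how many rank first.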